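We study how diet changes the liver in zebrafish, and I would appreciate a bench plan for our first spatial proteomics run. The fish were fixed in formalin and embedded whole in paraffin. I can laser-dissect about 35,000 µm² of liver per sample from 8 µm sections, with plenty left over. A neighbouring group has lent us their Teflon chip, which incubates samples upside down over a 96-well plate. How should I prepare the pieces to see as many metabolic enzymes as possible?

The usual choice for so little tissue is a tiny volume of buffer with dodecyl maltoside (DDM), but that recipe addresses losses to plastic walls. Your droplets will hang from Teflon, where adsorption is probably slight already. Here DDM tends to reduce protein and peptide identifications, increasingly so at higher doses, and it makes droplets less secure. Your most important decision is to begin with no detergent at all.

1. Make 25 mM triethylammonium bicarbonate in water. Expect roughly a tenth more proteins than with ammonium bicarbonate.
2. Put 13 µL on each piece. If you cut straight into liquid, allow for evaporation by using 15 µL and finishing inside 40 minutes.
3. Turn the chip over onto a prechilled plate so that each droplet is enclosed in its own humid well.
4. Reverse the crosslinks on a 90 °C block for 40 minutes, leaving its lid off, and cool for five minutes. The droplets should still be hanging and only about 1 µL smaller.
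5. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL and incubate inverted for one hour at 37 °C. Keep digestion in the droplet, as moving it onto the C18 tip can cost about half your identifications.
6. Stop with 1 µL of 10% formic acid, then transfer into conditioned C18 tips by spinning at 800 × g for one minute.
7. Turn off fixed cysteine alkylation when searching.

This advice rests on limited evidence from tumour tissue, and other laboratories have had mixed outcomes, so confirm it on spare liver. Assign at least five matched regions each to no DDM, 0.02% and 0.1%, and include reagent-only and empty-membrane blanks. Run a separate search for each condition, then examine identifications, coefficients of variation and missed cleavages. If membrane-bound enzymes are a priority, inspect those specifically, because a little DDM can raise their share while lowering the overall count. Should you return to tubes or ordinary plates, keep the detergent.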